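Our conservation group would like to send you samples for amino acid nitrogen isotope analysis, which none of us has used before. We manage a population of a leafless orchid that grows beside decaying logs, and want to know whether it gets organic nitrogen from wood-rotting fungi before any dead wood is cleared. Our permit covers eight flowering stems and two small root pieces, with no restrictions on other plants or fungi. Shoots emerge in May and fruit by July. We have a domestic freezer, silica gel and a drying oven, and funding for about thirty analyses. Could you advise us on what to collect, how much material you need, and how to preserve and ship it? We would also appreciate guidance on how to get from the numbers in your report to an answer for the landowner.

Amino acid δ15N can support a link to fungi, but can't prove it alone, and this use is still new. I'd pair it with inexpensive bulk carbon and nitrogen isotopes, and use both root pieces for fungal DNA identification, since many leafless orchids depend on tree-root fungi instead of wood-rotters.

Collect at fresh flowering, as fruiting stems can read higher, across four or more patches: eight orchid stems, twelve green plants (within 2 m of the orchids), five wood-rotting fungi, three tree-root (ectomycorrhizal) fungi and two decayed wood samples. The fungi may need an autumn visit. Photograph, map and bag everything separately.

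Aim for 100 mg dry weight each (1 to 2 g fresh), or 5 g dry for wood. Remove soil, dry at 50 to 60 °C for about 48 hours, and post in sealed bags with silica gel, a sample list and your permit. Check import rules if shipping abroad. Keep the roots out of the oven: rinse them, dry them in silica gel and send them to a DNA laboratory.

In the report, read glutamic acid (Glu) and phenylalanine (Phe) separately. Fungal organic nitrogen is likely if both are clearly higher in the orchids than in their green neighbours, and Phe rises more than Glu from fungus to orchid. Don't expect a match to the fungus: orchid Phe can be 10‰ or more higher, probably through the plant's own metabolism. Ignore any "trophic position" calculated from Glu minus Phe, which can make a fungus-fed orchid look self-feeding.

If that pattern holds, and root DNA and bulk carbon point to wood-rotters, tell the landowner that clearance would probably remove the orchids' food supply. If they point to tree-root fungi, living trees are the priority. If the isotopes are unclear, rely more on the DNA. Meanwhile, ask that the logs stay put.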